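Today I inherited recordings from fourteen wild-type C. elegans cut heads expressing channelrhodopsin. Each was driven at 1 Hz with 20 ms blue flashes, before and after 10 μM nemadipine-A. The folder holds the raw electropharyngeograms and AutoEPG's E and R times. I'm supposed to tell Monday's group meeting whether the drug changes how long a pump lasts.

Those times only take me to corpus repolarization. The terminal bulb finishes afterward, and this L-type antagonist can lengthen wild-type pumps while E-to-R barely moves. I'll blind the files and hand-mark r, the little recurring spike after R that points the same way, looking as far as the next pump. Then I'll compare each head's mean t(r) − t(E) before and after treatment. Any unreadable r stays missing. Since other labs get mixed results, I'll also time grinder contractions on film before settling on an answer, especially "no change."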